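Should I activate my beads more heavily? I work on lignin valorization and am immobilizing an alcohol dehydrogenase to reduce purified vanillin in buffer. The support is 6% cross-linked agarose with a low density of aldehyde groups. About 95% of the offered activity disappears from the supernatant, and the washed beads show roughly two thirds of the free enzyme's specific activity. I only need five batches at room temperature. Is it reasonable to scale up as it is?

Yes, provided the preparation lasts for your five batches.

Light activation can backfire when the support itself is hydrophobic. On lignin particles, for instance, protein sticks even without reactive groups, and leaving more backbone uncovered probably inactivates more enzyme. That calls for dense functionalization or a hydrophilic coating. Your beads are agarose, however, which is hydrophilic and binds very little protein on its own. Lignin is merely where your vanillin came from. The usual reasoning holds for you: use enough aldehyde to secure the enzyme while limiting distortion from multipoint attachment.

I would proceed like this.

1. Prepare the larger lot at your present activation level. Keep protein per gram, pH, temperature and contact time unchanged, and mix gently.

2. Hold some soluble enzyme in the coupling buffer for the same period. This tells you whether any activity is being lost to the conditions alone.

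3. Assay the supernatant. Subtract its activity from the activity offered, then divide by the activity offered to obtain the yield.

4. Finish with the reduction step your coupling protocol specifies, so that the linkages become permanent, and wash thoroughly.

5. Assay a weighed portion of beads with good stirring and record units per gram. Divide units per milligram of bound protein by units per milligram of free enzyme, and confirm that you still get about two thirds.

6. Run five vanillin reductions, rinsing between them. Compare the initial rates, and test the separated liquid for leaked enzyme.

If the fifth batch still reaches your target conversion in an acceptable time, you are finished. If the enzyme fades too quickly, try a more heavily activated lot on a small scale, since additional bonds can improve stability at some cost in starting activity. Nothing you have described so far calls for that change.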